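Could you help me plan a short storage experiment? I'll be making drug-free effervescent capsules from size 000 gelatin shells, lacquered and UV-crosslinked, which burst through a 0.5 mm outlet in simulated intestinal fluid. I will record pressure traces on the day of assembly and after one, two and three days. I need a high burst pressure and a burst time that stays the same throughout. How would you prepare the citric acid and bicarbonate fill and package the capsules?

The usual approach is to dry the acid and pack with desiccant, and here both steps do harm. Desiccant turns gelatin brittle. Dried acid slows the pressure rise, and capsules without enteric covering lose over half their burst pressure. Extra soaking time is the likely reason the outlet fails, though stretching under a long load could also explain it. The plan works in either case.

If timing could drift, you could just assemble and pouch undried acid in dry air. Since it can't, you need dried acid together with measures that restore pressure.

First, vacuum-dry the acid for three nights at 55 °C, then desiccate it for one week.

Second, use Tecoflex polyurethane in place of the lacquer next to the powder. Apply six coats of 2.2% w/w solution, followed by three of 7.5%.

Third, give the body and outlet three coats of enteric Eudragit L100-55 at 7% w/w, totaling roughly 13 mg. Do not skip this, because Tecoflex alone gains you nothing.

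Fourth, load 191 mg of dried acid and 228 mg of bicarbonate per capsule. Do the assembly and foil pouching at 15–19% relative humidity, and store at room temperature without desiccant. Record the humidity, as performance varies with it.

Fifth, on every test day, including the first, hold the capsules in simulated gastric fluid for 30 minutes and then move them to intestinal fluid. This hold and the enteric layer jointly raise burst pressure two- to threefold, and the Tecoflex lifts it further. Use a timer, since shells can rupture after an hour or so. Capsules lacking the enteric layer will burst in the gastric fluid too.

Expect time and pressure to hold over your three days in simulated fluids. Longer storage would need its own testing. Start drying the acid about ten days before assembly, and build the whole batch with both coatings.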